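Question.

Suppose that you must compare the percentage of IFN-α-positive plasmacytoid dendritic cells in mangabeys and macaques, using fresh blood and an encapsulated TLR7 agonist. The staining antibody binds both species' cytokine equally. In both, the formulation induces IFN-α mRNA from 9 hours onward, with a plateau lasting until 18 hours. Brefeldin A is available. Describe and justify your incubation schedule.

Model answer. Unequal antibody recognition is the obvious concern across species, but binding here is equal.

Timing a triggered response recalls dog stem cell cultures, whose blood progenitors can disappear before the customary human harvest day. Such a loss requires the event to wane before observation begins. With inactivated SIV it does: mangabey induction is strong at 2 hours and declines ahead of the macaque's, so a late secretion block misses responders and a 2-hour block is needed.

This formulation, however, induces nothing until 9 hours, and expression then holds until harvest. No early burst exists to be lost, so the customary delayed block is appropriate. Stimulate both species' cells alongside unstimulated controls, add brefeldin A at 10 µg/mL at 8 hours, and harvest at 18. Report the positive percentage among live plasmacytoid dendritic cells.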